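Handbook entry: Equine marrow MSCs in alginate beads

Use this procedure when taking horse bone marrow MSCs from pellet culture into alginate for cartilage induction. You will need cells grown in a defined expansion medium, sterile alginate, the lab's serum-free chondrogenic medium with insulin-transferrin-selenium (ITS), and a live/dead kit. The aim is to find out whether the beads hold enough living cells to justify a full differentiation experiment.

A medium can differentiate pellets yet fail to sustain the same cells dispersed in a gel. Human marrow MSCs expanded in SPE-IV die in agarose in the serum-free ITS medium that suits their pellets. Including 5% SPE-IV from embedding preserves good day-10 viability and allows differentiation.

Why do they die? The cause is unknown. It might be lost contact and anchorage, or embedding stress combined with sudden removal of expansion medium. You can choose a medium without settling this.

1. Cast a few beads from one cell batch. Neither the death nor the rescue is established for horse cells or alginate, so start small.
2. From embedding, give half the beads plain chondrogenic medium and half the same with 5% of your expansion medium. This isolates the supplement's effect, with 5% as a starting value to adjust.
3. Use the MSCs themselves. Chondrocytes appear to survive in agarose unsupplemented, so they could falsely reassure you.
4. Stain intact beads on day 10, because releasing cells might itself kill some.
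5. Compare live/dead staining between the groups, and choose the full experiment's medium accordingly.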